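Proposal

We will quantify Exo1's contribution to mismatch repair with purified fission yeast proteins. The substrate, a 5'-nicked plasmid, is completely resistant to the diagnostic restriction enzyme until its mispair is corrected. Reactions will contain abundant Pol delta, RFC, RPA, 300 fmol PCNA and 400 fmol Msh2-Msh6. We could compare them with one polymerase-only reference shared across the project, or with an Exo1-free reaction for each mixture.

Review

Most reviewers would ask about cuttable plasmid contaminating the substrate, but complete resistance answers that. My concern is that the first option changes how many proteins call on a fixed amount of clamp. Whenever demand rises and supply doesn't, an existing activity may shrink. Something similar probably explains why a crowded fungal lawn barely colours in response to a neighbouring bacterium while sparse growth colours well: the inducer is spread among too many cells.

Here PCNA would be the scarce item, and Msh2-Msh6 the extra demand. Pol delta alone may restore the site by strand displacement far more than it does in the full mixture, so the shared reference could understate Exo1's contribution.

With budding yeast proteins, about 1.3 Msh2-Msh6 per PCNA trimer leaves almost no displacement product until Exo1 or Rad27 is supplied. This depends on PCNA interaction and not on mispair binding, though competition is unproven. Your ratio is similar, but your species needs checking. Choose the second option, and pilot the polymerase mix alone, with Msh2-Msh6, with Exo1, and with both. If the effect carries over, Msh2-Msh6 should remove the slow, flap-bearing fragment, extra PCNA should bring it back, and the complete reaction should give two normal fragments.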